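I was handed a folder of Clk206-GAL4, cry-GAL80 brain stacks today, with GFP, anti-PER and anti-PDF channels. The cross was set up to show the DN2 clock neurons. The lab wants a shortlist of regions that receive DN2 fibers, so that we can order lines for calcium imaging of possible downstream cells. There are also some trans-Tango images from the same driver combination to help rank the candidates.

My shortlist depends on whose fibers these are. On paper, cry-GAL80 removes the CRY-positive cells and leaves DN2s. But repression can fail in entire groups, probably because GAL80 and GAL4 levels differ among cells. This combination can silence the fifth LN while leaving s-LNvs and DN1as labeled. If I call everything DN2, we may order lines for their targets instead. No general failure rate is established, so I need to check our own brains.

First, I'll put every Clk206 cell type on my annotation sheet. A type comes off only when the counterstained brains show that it lacks GFP. This matters most, because I won't recognize a neighbor's branch if I have already ruled that neighbor out.

Second, I'll inventory the labeled somata in each brain by position and PER. Lack of CRY would be a poor criterion, since one DN2 can be weakly positive.

Third, I'll trace the unwanted cells. PDF marks the s-LNv fibers, which climb from the accessory medulla and end near the DN2 somata. The two DN1as sit anteriorly and dorsally, branch in the posterior lateral horn and around the calyx, and descend beside the s-LNv tract. That descending fiber is often invisible, so I can't dismiss them when it's missing.

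Fourth, I'll provisionally give DN2s the remainder. I expect one branch across the dorsal midline and another running forward around the superior lateral protocerebrum. Inseparable overlaps stay unassigned. If DN1ps or large DN3s are labeled too, exclusion won't settle that shared anterior loop.

Fifth, I'll confirm the endpoints with independent, narrower drivers, checking their somata too and using 20xUAS-6xGFP if a split-GAL4 is weak. Mixed labeling can suggest that DN2s enter the anterior optic tubercle, although their fibers stop short.

Only then will I rank regions. The unwanted cells also drive trans-Tango, so partners that recur with independent drivers get priority.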